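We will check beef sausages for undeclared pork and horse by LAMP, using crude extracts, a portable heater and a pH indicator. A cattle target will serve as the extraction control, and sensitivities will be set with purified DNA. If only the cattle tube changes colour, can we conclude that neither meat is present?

This conclusion rests on the absence of a secondary effect, and a process can occur without producing that effect. In plant roots, for instance, a lipid can rise sharply without attracting its fluorescent sensor, for reasons still unresolved.

Your secondary effect is acidification. Trace pork might amplify too weakly to shift the indicator, and adulterated sausages would pass. Abundant cattle DNA, copied by other primers, doesn't exclude that.

Amplification without colour change can affect one primer set in food extracts while sparing it on purified DNA. I can only suspect this in sausage, so please spike pure beef sausage with tenfold dilutions of each meat and compare colour, gel and qPCR. Confirm negatives by qPCR for weak or unvalidated targets, or label them "not detected by colour, unconfirmed".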